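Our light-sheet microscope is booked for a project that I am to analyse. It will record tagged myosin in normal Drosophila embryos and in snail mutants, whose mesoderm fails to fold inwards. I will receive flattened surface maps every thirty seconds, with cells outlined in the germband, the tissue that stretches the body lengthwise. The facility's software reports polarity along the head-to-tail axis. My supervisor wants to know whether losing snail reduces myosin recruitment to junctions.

The facility's number is A·cos(2δ), where A is polarity amplitude and δ is misalignment. A 30° turn would halve it with all the myosin still present, whichever microscope took the pictures.

In the early germband of twist mutants, alignment differences exaggerate the gap from normal embryos until about ten minutes into extension. Amplitude shows no clear gap, though it briefly increases slightly faster in normal embryos. The likely reason is that the infolding mesoderm pulls myosin-rich junctions into line. Agreement between labs is incomplete, and I can't assume that snail behaves like twist. If it does, I could report a recruitment defect that is largely orientation, so I'll check directly.

1. I'll match labels and acquisition settings, and set time zero at extension onset.
2. I'll exclude pixels within 2 pixels of each point where junctions meet, and computationally unstretch cells so that shape doesn't bias amplitude.
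3. I'll sample perimeter intensity I at N evenly spaced angles θ, measured from the head-to-tail axis. The period-2 Fourier coefficients are a = (2/N)ΣI·cos(2θ) and b = (2/N)ΣI·sin(2θ), with masked gaps interpolated.
4. I'll calculate A = √(a² + b²) and δ = ½·atan2(b, a) for each cell. This step matters most, because averaging the coefficients first would let differently oriented cells cancel.
5. I'll find the rate per minute as [A(t + 1 min) − A(t − 1 min)]/2.
6. I'll plot the original score, A, its rate and absolute δ over time, with embryos as replicates.

Noise inflates amplitude and scatters angles. If the signal is dim, my first thing to try is shuffling intensities among each cell's junctions to estimate a chance baseline, though that fix is unproven.

If the gap contracts in A and misalignment differs, I'll report an alignment effect with confidence intervals for amplitude. If A or its rate differs, I'll measure myosin density on back-to-belly junctions. If both happen, I'll do both.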